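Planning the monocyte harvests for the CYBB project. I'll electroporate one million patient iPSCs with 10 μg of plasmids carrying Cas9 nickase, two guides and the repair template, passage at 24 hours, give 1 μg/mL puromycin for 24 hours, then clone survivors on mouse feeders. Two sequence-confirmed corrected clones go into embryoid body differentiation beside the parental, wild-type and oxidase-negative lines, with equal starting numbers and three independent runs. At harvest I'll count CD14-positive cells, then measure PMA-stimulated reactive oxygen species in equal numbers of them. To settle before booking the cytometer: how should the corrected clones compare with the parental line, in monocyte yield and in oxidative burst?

Let's start with what each measurement responds to. The CD14 count reflects how well a line makes blood progenitors and then monocytes. The burst reflects assembled NADPH oxidase, whose catalytic subunit is encoded by CYBB. Patients lacking that subunit still make monocytes, so we have no reason to expect the repair itself to change yield.

We might worry that electroporation, puromycin and cloning leave the corrected cells worse at differentiating, since the parental line skips those steps. But the stresses are brief, and the survivors expand for weeks before making embryoid bodies. A lasting defect would need something heritable, such as a chromosomal change or a stable differentiation bias. That happens in occasional clones, but a severe defect in both is unlikely, and ordinary yield variation won't distort a burst measured in equal numbers of monocytes.

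Could something else give us the signal? Mitochondria and probe oxidation contribute background, but PMA bypasses surface receptors to activate protein kinase C, and the large, rapid response in monocytes comes overwhelmingly from this oxidase. Our oxidase-negative line measures that background directly. Conversely, immature cells could hide a rescue by expressing little oxidase, but CD14-positive cells from this route normally burst well, and the wild type checks that. If the repair restored no function, we would see CD14-positive cells whose signal stayed at the parental level after PMA.

So we should expect broadly similar monocyte yields from corrected and parental lines, with scatter of roughly twofold or more between clones and runs and no consistent benefit from correction. The clear difference should be in the burst. Assuming a typical loss-of-function mutation, the parental cells will sit at or near the oxidase-negative control, while both corrected clones should respond strongly, at or approaching wild-type levels. We can book the cytometer for comparable harvests from all lines.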